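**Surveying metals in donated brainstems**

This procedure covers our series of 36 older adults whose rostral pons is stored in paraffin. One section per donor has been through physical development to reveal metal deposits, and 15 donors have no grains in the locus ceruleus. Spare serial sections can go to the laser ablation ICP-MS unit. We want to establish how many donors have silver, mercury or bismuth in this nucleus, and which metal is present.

1. Map every donor, including the 15 without grains. Autometallography reveals only reactive inorganic deposits, so roughly half or more of those donors may map positive, most often for silver.
2. Divide map-only cases by 15 and give a binomial interval, because that forecast has limited support.
3. Count stain-only donors as positive too, because ablation misses trace deposits.
4. Where both tests are positive, restain an adjacent section after potassium cyanide treatment, observing cyanide precautions. Maps cannot identify grains, but cyanide strips silver, so remaining grains indicate mercury or bismuth.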